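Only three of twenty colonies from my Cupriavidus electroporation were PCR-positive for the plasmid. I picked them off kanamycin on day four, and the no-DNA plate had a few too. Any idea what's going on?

Most are probably background, given the growth on your no-DNA plate. Cupriavidus tolerates kanamycin fairly well, and four days gives survivors and spontaneous mutants time to appear. Colony PCR may also have missed some, especially if the DNA plate had far more colonies than the control.

You may already have what you need. Restreak the three positives, a few negatives and the parent on fresh kanamycin. If the parent grows, selection is too weak. If the negatives grow and the parent doesn't, repeat their PCR on diluted boiled lysate with a 16S control to separate resistant mutants from failed reactions. Confirm your positives by miniprep and digest, recovering the plasmid in E. coli if yields are poor, since leftover electroporation DNA can give a band. Then freeze them.

Next time, use 200 to 300 µg/ml for C. necator, or titrate against the parent for other species, since some are much more resistant. Allow two to three hours of recovery at 30 °C, plate thinly, and mark the colonies visible at 48 hours so you can pick those first. If background persists, switch to a tetracycline marker, starting around 10 µg/ml.

If the plates come out clean but transformants are scarce, restriction is a likely barrier, and conjugation from E. coli S17-1 usually helps, provided your plasmid has an oriT.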